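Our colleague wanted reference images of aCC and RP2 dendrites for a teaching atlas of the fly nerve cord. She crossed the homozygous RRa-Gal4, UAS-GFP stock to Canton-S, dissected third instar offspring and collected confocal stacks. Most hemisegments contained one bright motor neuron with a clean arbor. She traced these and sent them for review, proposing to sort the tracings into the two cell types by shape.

Repeat the imaging with larvae taken straight from the homozygous stock. The Canton-S cross left one driver-GFP copy, which at this age typically reveals only aCC, while two copies add RP2. Sorting the current tracings could therefore split one cell type into two. Treat them provisionally as aCC. Findings differ among labs, so compare both genotypes in fillets stained for GFP and HRP. RP2 should lie posterior to aCC and add green endings on muscles 2, 9 and 10 to those on muscle 1.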